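A dye that needs an enzyme to become fluorescent can mislead when you use it to compare efflux between groups whose metabolism differs. Colon organoids from mice colonized with human gut microbes look brighter after calcein-AM loading than those from germ-free mice. The usual reading is that brighter cells have less activity of the efflux pump P-glycoprotein (P-gp). Yet colon tissue from colonized mice has more P-gp transcripts and more P-gp staining, especially at the apical surface. Brightness alone does not establish even the direction of a P-gp difference.

1. Ask whether your groups could differ in dye activation. Calcein-AM fluoresces only after esterases cleave it, so brightness depends on loading and hydrolysis as well as pumping. Colonization raises carboxylesterase 2 transcripts in mouse colon tissue, so one possible reason for the brighter organoids is that faster hydrolysis masks greater efflux. Alternatively, the tissue differences may fade in culture, and the gap may reflect organoid size, dye access or truly lower efflux.

2. Consider where the pump sends the dye. Conventional organoids grown in Matrigel are usually apical-in, meaning that the surface carrying P-gp faces a closed lumen. P-gp therefore pumps into the structure you image rather than out of it, so more pumping need not make the whole organoid dimmer.

3. Check by comparing the brightness gap between groups with and without a saturating dose of a selective P-gp inhibitor, using identical imaging settings. A gap that persists under inhibition means that something besides P-gp contributes. Merely seeing an inhibitor brighten both groups, as cyclosporine A does, does not validate the comparison between them.

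4. If whole-organoid calcein images are all you have, a workable approach is to report the brightness difference and state that it cannot separate hydrolysis from efflux. Do not infer lower P-gp activity from greater brightness, or higher activity from tissue expression alone.

5. If you need a functional answer, a starting point to adjust is inhibitor-sensitive transport of a substrate that needs no activation, such as rhodamine 123, across organoid-derived monolayers.

Whether the same mismatch occurs in the small intestine, in other species, or with other microbiotas or treatments isn't established, so do not assume those comparisons are safe. Calcein-AM remains reasonable when loading and hydrolysis are comparable and the pump faces the medium, as in an acute inhibitor test within one cell line. When comparing apical-in organoids from different groups, report brightness as brightness by default, and treat the difference in P-gp activity as unknown.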